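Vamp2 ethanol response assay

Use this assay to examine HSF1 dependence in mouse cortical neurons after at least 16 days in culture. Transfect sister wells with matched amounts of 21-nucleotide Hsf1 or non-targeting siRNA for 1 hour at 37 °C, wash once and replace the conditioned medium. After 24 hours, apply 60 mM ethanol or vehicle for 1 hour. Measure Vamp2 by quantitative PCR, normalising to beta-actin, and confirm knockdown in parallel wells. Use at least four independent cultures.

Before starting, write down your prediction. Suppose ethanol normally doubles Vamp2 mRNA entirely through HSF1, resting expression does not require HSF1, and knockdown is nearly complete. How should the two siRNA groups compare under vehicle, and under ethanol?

Begin with what the groups share. Transfection stress might shift Vamp2 mRNA somewhat, but both groups receive the same amount of siRNA, the same handling and the same 24-hour recovery. Any general effect of the procedure therefore appears in both and cannot be mistaken for loss of HSF1 when they are compared.

Next, consider what differs. Resting expression does not require HSF1, so removing it leaves the baseline unchanged. The ethanol response depends entirely on HSF1, so it persists with non-targeting siRNA and is almost abolished by nearly complete knockdown. Any remaining HSF1 may support a slight rise.

Set the non-targeting vehicle value to 1 within each culture. Under vehicle, both groups should be about 1. Under ethanol, the non-targeting group should rise to about 2, equivalent to a ΔCt roughly one cycle lower, while the Hsf1 siRNA group should stay near 1, or about half the ethanol-treated control.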